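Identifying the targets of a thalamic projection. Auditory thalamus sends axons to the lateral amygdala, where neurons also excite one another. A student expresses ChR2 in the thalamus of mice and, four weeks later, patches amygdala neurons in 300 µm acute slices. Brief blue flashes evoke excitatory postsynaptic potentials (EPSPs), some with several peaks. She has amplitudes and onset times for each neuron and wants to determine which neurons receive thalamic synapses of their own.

The preparation decides the pharmacology. When axons are strongly illuminated in the cortex of a living animal, direct EPSPs can persist under topical tetrodotoxin (TTX) alone, and adding 4-aminopyridine (4-AP) exposes the animal to a convulsant without need. This student is recording in slices. There, TTX ordinarily abolishes direct and indirect responses together, so the conventional combination of TTX and 4-AP is the right test.

1. Collect a stable baseline with flashes of fixed duration and intensity, spaced widely enough for the response to recover. Note the membrane potential and access resistance.
2. Perfuse 1 µM TTX. The bath reaches a thin slice readily, so this concentration is sufficient. Confirm that depolarizing steps no longer trigger action potentials.
3. Repeat the flashes. The EPSP will usually be gone, which at this stage says nothing about whether it was direct.
4. Add 100 µM 4-AP while maintaining TTX, and allow several minutes for equilibration. Blocking potassium channels lets ChR2 depolarize the terminals enough to release transmitter. Intervening neurons remain unable to fire.
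5. Stimulate again and average the trials. A response that returns clearly above baseline noise indicates monosynaptic input. It may be slower than the original and differ in size, so its amplitude should not be taken as the normal strength of the connection.
6. In some neurons, apply 10 µM NBQX and 50 µM AP5 to establish that the recovered response depends on glutamate receptors.
7. Examine the tissue to confirm the injection site and exclude labeled cell bodies in the amygdala. Use a fresh slice for each new drug series.

Neurons without a recovered response are reported as having no detectable direct input, because sparse or weakly expressing terminals can be missed. If nothing recovers in any neuron, the student should check expression, illumination and the 4-AP concentration before drawing an anatomical conclusion.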